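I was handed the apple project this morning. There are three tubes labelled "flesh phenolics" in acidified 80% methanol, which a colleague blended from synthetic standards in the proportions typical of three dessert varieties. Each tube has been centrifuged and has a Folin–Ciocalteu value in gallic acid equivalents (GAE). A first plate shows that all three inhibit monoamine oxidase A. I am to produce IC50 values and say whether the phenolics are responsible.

My first question is what else could be in these tubes. When apple flesh is extracted in this solvent, thaumatin-like protein stays in the supernatant even after centrifugation. It gives a Coomassie band near 33 kDa, and the isolated protein fraction inhibits monoamine oxidase A. With a tissue extract, I would have to run a gel, separate the protein by gel filtration and assay the fractions before crediting the phenolics.

But these tubes were blended from synthetic standards. No fruit tissue went into them, so there is no source of apple protein. A gel and a column would add nothing, and the ordinary dose-response work will answer the question.

1. I will repeat the Folin–Ciocalteu measurement against fresh gallic acid standards, in case the stocks have evaporated or changed in storage.

2. I will prepare about eight serial dilutions of each blend, spanning little to nearly complete inhibition. Every well gets the same low methanol concentration, and I will check that the buffer holds its pH against the acid.

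3. Enzyme with matched solvent will define full activity. Wells without enzyme will give the background at each dilution, and clorgyline will be my positive control.

4. Phenolics can disturb optical and peroxidase-coupled readouts, so I will also add each dilution to a known amount of reaction product and check that the signal is preserved.

5. I will measure initial rates in triplicate, subtract backgrounds and calculate percent inhibition as 100 × (1 − sample rate ÷ solvent control rate).

6. I will fit inhibition against log concentration, repeat on separate days and report each IC50 in µM GAE with its uncertainty.

If the controls behave, I can attribute the inhibition to the phenolics. My report will list the composition of each blend and make clear that the values describe those defined mixtures.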